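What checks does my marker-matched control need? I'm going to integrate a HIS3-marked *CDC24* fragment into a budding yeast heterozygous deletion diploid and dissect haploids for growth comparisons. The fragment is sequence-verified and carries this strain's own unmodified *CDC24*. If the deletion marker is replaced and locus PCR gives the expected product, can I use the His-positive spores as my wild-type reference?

Yes, those checks suit this strain. Extra care is needed when a *CDC24* fragment carries dispersed substitutions, because haploids can pass both checks yet be wild type at one or both of the two sites nearest the 5′ end. Such mutants need their whole allele sequenced. Your fragment matches the resident gene, so it has no designed changes to lose, and any exchange with the wild-type copy would leave the same sequence. Confirm the marker swap and PCR, dissect as usual, and use the His-positive haploids as your reference.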